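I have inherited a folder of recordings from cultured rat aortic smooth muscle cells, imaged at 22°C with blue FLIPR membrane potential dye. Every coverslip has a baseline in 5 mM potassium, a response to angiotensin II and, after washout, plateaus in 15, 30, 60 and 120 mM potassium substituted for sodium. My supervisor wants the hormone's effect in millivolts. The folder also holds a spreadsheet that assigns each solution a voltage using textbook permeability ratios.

Those ratios were never measured in these cells. If they give Na⁺ and Cl⁻ too much weight, the Goldman-Hodgkin-Katz voltages will sit too close together, and I could report half the real effect from a beautifully smooth curve.

I will try a Nernst calibration instead. After subtracting background, I will divide each plateau F by baseline F0 and regress ln(F/F0) on ln(K/5). All four steps exceed 10 mM, so they qualify. The baseline stays out and the intercept stays free, because cells stray from Nernst behaviour near rest. If the plot is straight, its slope estimates the magnitude of the dye's apparent charge, |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0).

That can land within roughly 10% of voltage clamp, but only if K⁺ governs the potential, which I cannot presume. I hope to see 0.6–0.7. At 1 or more, I would suspect understated responses. Far below 0.6, the cells may be depolarising less than predicted, inflating my answer twofold or worse, and I would need perforated-patch recordings with simultaneous imaging before quoting anything. The benchmark rests on little evidence, from other cell types, so patching would be worthwhile anyway.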